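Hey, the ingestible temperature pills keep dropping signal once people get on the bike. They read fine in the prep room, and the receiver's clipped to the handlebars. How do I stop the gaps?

The receiver is probably too far away, as the pill's signal is weak and the body absorbs much of it.

1. Move it from the handlebars to a waist pouch at the small of the back, or try the abdomen if gaps persist. Use a plastic bag to keep sweat out.
2. If that fails, suspect interference. With the rider seated, switch on the ergometer, fan and wireless sensors one at a time, then move or replace whichever triggers dropouts.
3. If it only happens when pedalling, secure the receiver and check its battery contacts.

Test with five minutes of riding before the next trial. Some pills store readings, so try downloading afterwards to fill the gaps. If it's still unreliable, use a rectal probe, keeping the same method across trials.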